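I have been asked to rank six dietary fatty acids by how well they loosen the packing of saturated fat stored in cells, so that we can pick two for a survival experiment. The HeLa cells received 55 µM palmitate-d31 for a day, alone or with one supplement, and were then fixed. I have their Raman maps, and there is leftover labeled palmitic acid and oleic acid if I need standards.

My ranking depends on placing the palmitate-only baseline correctly. Those droplets can have a narrow, ordered C–D band that blends of my leftover acids miss, even when the ratio is varied. I'll order the phospholipids DPPC-d62 and DOPC, measure dried mixtures at DOPC/DPPC-d62 ratios of 0–8, and interpolate their normalized spectra. Then I'll fit each droplet over 2000–2300 cm⁻¹, allowing for scale, background and baseline. Palmitate alone should land near zero, and I'll rank supplements by how far they raise the fitted ratio. Disorder levels off, so high scorers may be tied.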